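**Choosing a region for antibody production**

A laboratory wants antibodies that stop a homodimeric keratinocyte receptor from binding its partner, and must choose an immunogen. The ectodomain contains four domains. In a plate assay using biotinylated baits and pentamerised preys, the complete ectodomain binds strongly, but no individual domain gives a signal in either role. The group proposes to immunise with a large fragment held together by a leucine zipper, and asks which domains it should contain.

The choice depends on locating the site, and these data leave all four domains as candidates. A domain that fails as both bait and prey can bind with nearly intact affinity in surface plasmon resonance (SPR). Fragments may pair again on the chip, or the absence of washes may matter, but neither explanation is established.

Before designing the zipper construct, therefore, test all four domains by SPR. Capture about 150 response units of biotinylated tag-only reference on streptavidin, with molar equivalents of each domain and the complete ectodomain. Inject freshly gel-filtered monomeric partner at concentrations C spanning 0.1 to 10 times the intact KD. Fit reference-subtracted plateaus to R = Rmax × C / (KD + C).

A domain showing specific, saturable binding with near-intact affinity contains the main site and is the natural immunogen. If all remain negative, even at higher density, check folding and oligomeric state before trying adjacent pairs and forced dimers. Evidence for such recovery is limited and its frequency is unknown, so confirm the assignment with independent preparations before immunising.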